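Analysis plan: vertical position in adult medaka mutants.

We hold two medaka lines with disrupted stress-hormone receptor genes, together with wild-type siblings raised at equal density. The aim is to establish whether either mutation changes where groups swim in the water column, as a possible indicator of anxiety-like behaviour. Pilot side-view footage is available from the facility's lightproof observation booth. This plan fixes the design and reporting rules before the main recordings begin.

**Rationale.** Every genotype will be recorded both in the booth and in full view of the room. In zebrafish, enclosure can abolish severe bottom-dwelling in some mutants and bring out surface-dwelling in others, while wild types hardly move. We will therefore not select a setting by how controls behave. This knowledge rests on one gene family, and our design will check whether it extends to these medaka.

**Settings.** Tank and water depth will be identical throughout. For exposed sessions, the transparent tank will stand uncovered on a central table, under about 400 lux of ceiling light, with a light panel 40 cm behind. For enclosed sessions, black panels will block views above and around it, with steady overhead light of similar brightness.

**Recording.** Fresh shoals of ten will settle for five minutes and be filmed side-on for ten. We will extend the pilot to the open table and choose shoal numbers from its variance.

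**Estimation.** Each shoal will contribute one mean proportion for each of the upper, middle and lower thirds. For each line, zone and setting, we will estimate D, the mutant mean minus the wild-type mean, with a confidence interval. The interaction, D(exposed) − D(enclosed), will test dependence on setting.

**Reporting.** The smallest meaningful difference will be fixed beforehand. A line will be declared negative only if its intervals exclude that difference in both named settings. A booth result alone will not qualify, however precise. Surface preference will carry no anxiety label, and an interaction will not be attributed solely to shelter, because background and lighting also change.

**Verification.** We will observe home tanks in open and covered positions and run novel tank tests on individuals. Positive findings will require a second, independent allele and a swimming endurance test to rule out weakness.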